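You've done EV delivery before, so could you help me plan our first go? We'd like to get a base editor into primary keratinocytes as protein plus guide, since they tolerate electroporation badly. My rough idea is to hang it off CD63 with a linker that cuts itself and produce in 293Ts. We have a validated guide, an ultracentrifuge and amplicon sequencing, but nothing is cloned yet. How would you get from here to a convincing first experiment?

Your plan is reasonable, but add VSV-G, because vesicles without a fusogen rarely deliver much to the cytosol.

1. Clone CD63, a self-cleaving mini-intein and the editor in that order, keeping the nuclear localisation signals. This puts the editor inside the vesicle. Start with the Synechocystis DnaB mini-intein carrying C1A to block N-terminal cleavage and S155D to favour free cargo, and express the guide from a separate U6 plasmid. An NS3 linker is an alternative, but may give less free editor. Try it without inhibitor first, since it appears to cut slowly enough to allow loading, and the drug can leave cargo tethered even after washing.
2. Transfect the construct and guide into 293Ts and confirm editing before making vesicles.
3. Start with six 15 cm dishes, using PEI and roughly 15 µg editor, 10 µg guide and 3 µg VSV-G plasmid each. Change to Opti-MEM the next morning and collect 48 hours later.
4. Clear at 2,000 g, filter at 0.45 µm and spin at 100,000 g for 90 minutes. Wash once, resuspend gently in about 200 µL and use fresh initially.
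5. Blot for Cas9 after proteinase K, with and without detergent. You want protected editor at its released size, so run unfused editor alongside on a low-percentage gel. If release is poor, change the linker or production conditions, as incubating isolated vesicles is unlikely to help.
6. Add 1, 3 and 10 µL to 293Ts and early-passage keratinocytes in 96-well plates. Keep the keratinocytes about half confluent in low-calcium medium, change it after overnight exposure, and check viability and sequence at 72 hours.

Include untreated cells and preps with a non-targeting guide, without VSV-G, and with unanchored editor. The last tests whether CD63 improves on passive loading. Nuclease-treat the preps to reduce plasmid carryover. Dose-dependent editing from three independent preps, ideally in two donors, would be convincing.

If neither cell type edits despite released protein, suspect guide loading and raise the guide plasmid share. If only 293Ts edit, concentrate further and check keratinocyte entry with a VSV-G GFP lentivirus. I'd also order the published base editor eVLP plasmids now. They make a good positive control, and are probably the faster route if you simply need edited cells.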